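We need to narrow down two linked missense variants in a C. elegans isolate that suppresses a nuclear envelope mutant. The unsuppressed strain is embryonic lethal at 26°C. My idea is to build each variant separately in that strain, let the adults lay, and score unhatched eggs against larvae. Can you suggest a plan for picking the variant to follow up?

Build both, and follow up any that clearly rescues at 26°C. Don't eliminate either for poor hatching there, though. A variant that an isolate needs for survival can seem almost inert once rebuilt. Nobody knows how common this is, as the evidence comes from one allele.

Give each weak line a slightly gentler test. Try 25.5°C, since half a degree can be enough, and confirm it with a probe among the plates. Include the unsuppressed strain at both temperatures so that you don't credit a variant with the benefit of cooling. Its hatch fraction is the number to beat. If a variant kills some embryos by itself, multiply that number by the variant-only hatch fraction.

Before excluding either variant, correct it individually in the original isolate. Score each corrected line against the uncorrected isolate at 26°C, which directly tests whether that variant is needed.

Retain a variant that clearly wins only at 25.5°C as a partial suppressor. For one that fails at both temperatures, continue if correction destroys or clearly diminishes rescue, and drop it if not.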